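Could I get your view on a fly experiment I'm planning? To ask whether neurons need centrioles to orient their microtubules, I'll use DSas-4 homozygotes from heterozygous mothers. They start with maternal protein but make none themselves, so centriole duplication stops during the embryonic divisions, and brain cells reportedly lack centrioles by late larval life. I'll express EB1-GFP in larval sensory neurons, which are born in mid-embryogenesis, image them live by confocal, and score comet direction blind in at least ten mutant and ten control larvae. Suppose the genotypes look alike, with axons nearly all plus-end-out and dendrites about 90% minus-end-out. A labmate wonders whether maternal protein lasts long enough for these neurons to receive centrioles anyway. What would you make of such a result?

The question is whether these particular neurons lack centrioles, so I'd start with the timing. Sas-4 is needed to build new centrioles, and running out of it doesn't remove those already made. They are stable structures that become rare as cells keep dividing. Larval brain lineages go through days of further divisions, which explains why they end up without them.

Your sensory neurons have a very different history. They arise after only a few divisions beyond the blastoderm stage, around the time the maternal supply is running down, and then never divide again. Even if duplication fails a division or two earlier, existing centrioles still get passed to some daughters. A neuron that inherits one could keep it through larval life. So your labmate's worry fits the biology, and the brain observations can't settle it.

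Would more larvae or blind scoring help? Neither would, because normal polarity is what you'd expect both if centrioles were dispensable and if they were still there.

I'd stain the same neuron class at the imaging stage for a centriole marker such as Asterless or D-PLP, confirming that it detects centrioles in control neurons. Better still, image a fluorescent centriole marker alongside EB1 and score cells that lack it.

Normal polarity in those cells would support centrioles being unnecessary for maintaining orientation. Without that check, your result shows only that these neurons don't need zygotic DSas-4 for normal polarity.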